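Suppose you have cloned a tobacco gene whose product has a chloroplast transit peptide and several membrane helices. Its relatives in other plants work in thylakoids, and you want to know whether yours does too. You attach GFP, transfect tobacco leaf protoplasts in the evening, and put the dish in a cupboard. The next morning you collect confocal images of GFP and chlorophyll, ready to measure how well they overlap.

That cupboard may decide your answer. Chloroplasts keep importing protein in darkness, but delivery to thylakoids can stall, so even a very hydrophobic protein may look stromal. Instead, divide the transfected cells and hold them at 22 °C for 12 hours, half in darkness and half under growth lights, timed to the donor plants' day. If your fusion joins chlorophyll in light while a soluble stromal marker stays separate, assign its destination from the lit cells. The evidence for this behavior is narrow, so let those two dishes tell you whether your protein shares it.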